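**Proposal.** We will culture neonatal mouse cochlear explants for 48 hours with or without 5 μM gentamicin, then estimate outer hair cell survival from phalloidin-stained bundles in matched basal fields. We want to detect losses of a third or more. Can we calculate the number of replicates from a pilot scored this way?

**Review.** The calculation relies on one structure vouching for a whole cell, which fails when the two become separated. Secretion assays suffer likewise when wandering antibody makes non-secreting cells appear active. For this to matter here, many bundles would have to outlast their cell bodies, as enough do after cisplatin to inflate survival.

Your drug is gentamicin, though. At this dose and duration, it decapitates only about 2% of cells, far below the loss you seek, and bundle counts are a reasonable approximation.

Run the pilot with phalloidin alone. Average the fields within each explant, and use the variation between explants from different pups to set your sample size.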